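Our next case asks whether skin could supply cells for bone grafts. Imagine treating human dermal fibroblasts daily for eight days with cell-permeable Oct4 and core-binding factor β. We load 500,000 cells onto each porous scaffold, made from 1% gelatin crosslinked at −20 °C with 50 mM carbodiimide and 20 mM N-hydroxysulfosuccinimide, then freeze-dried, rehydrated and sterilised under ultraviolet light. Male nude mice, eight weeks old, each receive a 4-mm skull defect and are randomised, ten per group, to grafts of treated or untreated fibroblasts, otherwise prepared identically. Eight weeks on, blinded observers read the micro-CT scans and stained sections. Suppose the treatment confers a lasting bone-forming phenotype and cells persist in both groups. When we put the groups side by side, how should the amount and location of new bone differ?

Let's ride along with a treated fibroblast. For eight days we receive Oct4 and core-binding factor β, then we are detached and spend some minutes rounded up in suspension. The delivered proteins begin to decay, but our bone-forming state is lasting, so it survives the transfer.

Next we land on gelatin and attach over minutes to hours. Could leftover carbodiimide hurt us? It hydrolyses in water, rehydration dilutes the residue, and the ultraviolet treatment ended before we arrived. Serious toxicity would have to destroy the graft, whereas we know cells persist in both groups.

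Now we wait through surgery and enter the skull. Oxygen falls over the first hours, and vessels take days to arrive. Some neighbours may die, but mouse skull is thin, and a porous graft lies close to dura and scalp even at its centre. Once supplied, we have weeks to deposit and mineralise matrix, with little T-cell attack. At eight weeks we are still bone-forming, and our accumulated mineral is there to measure.

Could the host fill the hole regardless? A 4-mm defect rarely closes in this time, and plain gelatin neither strongly induces bone nor resembles it on micro-CT. Our untreated counterparts will mostly make fibrous tissue.

Side by side, we should see clearly more bone with treated cells, both at the margins and as islands within the scaffold, possibly with partial bridging. Untreated grafts should show a thin rim of host bone around a fibrous centre. The sections should confirm bone matrix where the scans show mineral.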